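An immunologist would naturally take a 30 kDa gasdermin D band for the fragment that punctures cells. But macrophage-like cells infected with mycobacteria can make two fragments of almost that size. Only one matches the pore-former, so pooling them exaggerates activation.

I also read that the fungus Trichoderma can make a compound that travels with the plant hormone auxin on chromatography plates, though it stains another colour. Judging by distance alone would credit the fungus with hormone it may not be making. Both times, position gets mistaken for identity.

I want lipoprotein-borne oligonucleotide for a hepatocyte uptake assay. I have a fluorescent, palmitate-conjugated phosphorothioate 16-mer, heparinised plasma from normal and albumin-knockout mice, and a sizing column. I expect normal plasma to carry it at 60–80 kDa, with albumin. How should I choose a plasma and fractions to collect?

My carrier is named by size alone, which lumps neighbours under the familiar name. That window is my band or spot, and other binders could share it. If I forget them, I'll expect knockout plasma to load the lipoproteins, and collect nearly empty fractions.

On limited evidence, such a conjugate stays at 60–80 kDa without albumin, plausibly on histidine-rich glycoprotein, which binds the oligonucleotide itself tightly. So I'll rank every carrier, backbone binders included, by concentration divided by Kd, then profile both plasmas before collecting. I'll probably need to load isolated lipoproteins instead, and I won't label any fraction "albumin-bound" without depletion and add-back.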